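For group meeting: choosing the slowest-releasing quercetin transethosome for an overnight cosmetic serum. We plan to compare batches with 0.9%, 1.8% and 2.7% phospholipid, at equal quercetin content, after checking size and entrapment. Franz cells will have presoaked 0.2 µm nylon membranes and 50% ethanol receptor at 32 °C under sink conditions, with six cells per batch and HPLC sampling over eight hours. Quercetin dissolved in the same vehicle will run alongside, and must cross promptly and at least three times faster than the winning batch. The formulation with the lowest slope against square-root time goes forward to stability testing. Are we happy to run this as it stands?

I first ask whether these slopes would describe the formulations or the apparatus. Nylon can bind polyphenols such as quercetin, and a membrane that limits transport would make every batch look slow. Does the dissolved control cover that? It contains no phospholipid, so it cannot show whether vesicles coat or lodge in nylon and hold quercetin back. Such interference could grow with lipid content, the very thing we are varying. The 2.7% batch might then look slowest even if it really releases fastest. Our threefold requirement would reward that artifact, and we would spend the stability study on the wrong serum.

So I would not run this as it stands. I would test all three batches and the solution on both nylon and 0.2 µm PTFE, with six cells each. On limited experimental evidence, PTFE appears to work after an hour's soak in 50% ethanol. We should compare slopes and lags, then extract each used membrane in ethanol to measure retained quercetin.

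If the ranking changes with the material, at least one membrane is shaping it. We should reject one that combines slower release, longer lag and greater retention before choosing a winner.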